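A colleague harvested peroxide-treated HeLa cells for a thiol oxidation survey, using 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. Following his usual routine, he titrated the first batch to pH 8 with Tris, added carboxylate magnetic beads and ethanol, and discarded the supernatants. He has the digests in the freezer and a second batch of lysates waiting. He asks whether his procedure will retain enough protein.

Put the second batch directly onto the beads at pH 6.0, and save the supernatants. This ethanol-driven capture, SP3, normally retains about nine tenths or more of the protein from such a buffer, and the N-ethylmaleimide is compatible with it.

The titration follows common advice, but it dilutes the sample, adds handling and gives up the acidity chosen to restrain artificial thiol oxidation. Nor does the negative charge shared by beads and SDS-coated protein call for a buffer change. Ethanol most likely deposits unfolded protein by aggregation, which charge alone predicts poorly.

He should mix 200 µl of sheared lysate, containing 200 µg of protein, with 40 µl of 50 µg/µl beads for five minutes. He should then shake with 400 µl of absolute ethanol for five minutes, separate for two, and wash twice with 80% ethanol.

His frozen digests cannot isolate binding loss, since peptide yield also reflects later steps. He needs supernatant protein mass divided by input mass, measured with matrix-matched standards. Lower pH has not been shown to improve binding, but it is sufficient.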